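A cereal breeder might assume that any cold-hardened leaf will reveal a variety's hardiness when frozen, thawed and measured by fluorescence. In fact, leaves collected after weeks of frost predict survival better than freshly hardened ones, possibly because frost conditions their photosynthetic membranes.

A stem cell biologist might assume that only the induction recipe determines conversion into blood vessel progenitors. Yet cells previously kept in E8 medium can convert more completely than those kept in mTeSR1, for reasons unknown. Neither procedure resets the material that enters it.

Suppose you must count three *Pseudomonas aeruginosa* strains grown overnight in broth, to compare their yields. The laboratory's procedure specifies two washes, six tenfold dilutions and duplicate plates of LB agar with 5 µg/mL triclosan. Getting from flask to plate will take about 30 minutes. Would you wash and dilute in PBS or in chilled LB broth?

The final test is fixed, but the conditions leading up to it are open, and whatever state they induce may travel with the cells.

| Case | Earlier conditions | Later test |
|---|---|---|
| Cereals | Frost exposure | Leaf freezing |
| Stem cells | Maintenance medium | Conversion |
| Bacteria | Wash liquid | Selective growth |

Going without nutrients usually impairs later performance, so suspect undercounts with buffer, and false differences in yield. The match is one of pattern only. The other cases call for weeks of frost or several passages, whereas here only the handling needs to change.

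Choose LB. It is a particular, unexplained fact about *P. aeruginosa* that half an hour in PBS can cost it about a quarter to four-fifths of its colonies on LB-triclosan, although the cells remain viable. Strain matters, and plating density apparently does too. Use chilled LB for both washes and every dilution, plate promptly to limit multiplication, and check that each strain's triclosan count is close to its count on plain LB.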